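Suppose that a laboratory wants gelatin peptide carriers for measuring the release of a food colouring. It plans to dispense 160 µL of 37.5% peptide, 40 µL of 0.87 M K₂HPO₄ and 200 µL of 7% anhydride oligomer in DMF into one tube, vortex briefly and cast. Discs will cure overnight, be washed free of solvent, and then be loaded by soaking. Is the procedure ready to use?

Residual DMF might seem the chief threat to a release measurement, but it is washed out before the colouring goes in.

The less obvious weakness is that a single short step must both disperse a strong stock and launch an irreversible reaction. Until it disperses, such a stock creates conditions far harsher than the final recipe suggests, and dissolved material may drop out. An otherwise temporary disturbance becomes permanent if bonds form while it lasts.

In this case the phosphate finishes at 87 mM but meets the peptide at ten times that. A white precipitate appears, probably through local salting out, and the oligomer starts joining chains before it has gone. The discs will be uneven, with a low storage modulus. Any effect of those defects on release would be wrongly credited to the formulation.

The procedure therefore needs an extra step, which rests on a known property of this precipitate: thorough mixing redissolves it. The peptide and phosphate should be mixed by themselves for at least 30 s, and for as much longer as complete clarity takes. Cloudiness is no reason to reduce the phosphate, which keeps the amines unprotonated. Nor should phosphate be added last, as its precipitate would then have to clear in a reacting mixture. To the clear 200 µL of premix, the operator adds 200 µL of oligomer, vortexes for 5 s and fills the mould without delay.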